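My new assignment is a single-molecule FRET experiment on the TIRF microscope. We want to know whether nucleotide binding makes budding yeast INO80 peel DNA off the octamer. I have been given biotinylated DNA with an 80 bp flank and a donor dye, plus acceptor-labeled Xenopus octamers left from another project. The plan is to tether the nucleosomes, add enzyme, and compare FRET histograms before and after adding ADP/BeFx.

Those leftover octamers worry me more than the optics. With frog histones, yeast INO80 seems to stay mostly in its ground state, whereas on yeast histones the analog brings extra unwrapping. Watching molecules individually will not make them enter a state that the substrate disfavors. Overlapping histograms would tell me only about frog nucleosomes, even if a flank-length control worked perfectly.

So I will rebuild with H2A, H2B and H3 from yeast, moving the dye to the equivalent site. Yeast H4 is difficult to make, and the Xenopus protein is an acceptable stand-in for this enzyme.

Before tethering, I will compare sliding of both labeled substrates in bulk, with identical DNA, 10 nM nucleosomes and 40 nM INO80 at 10°C. The yeast version should be tens of times faster. Then I will record its histograms with and without analog.

The expectation of unwrapping rests on structures with an ATP mimic, and my dyes might miss the movement. A salt titration will show whether they report unwrapping at all.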